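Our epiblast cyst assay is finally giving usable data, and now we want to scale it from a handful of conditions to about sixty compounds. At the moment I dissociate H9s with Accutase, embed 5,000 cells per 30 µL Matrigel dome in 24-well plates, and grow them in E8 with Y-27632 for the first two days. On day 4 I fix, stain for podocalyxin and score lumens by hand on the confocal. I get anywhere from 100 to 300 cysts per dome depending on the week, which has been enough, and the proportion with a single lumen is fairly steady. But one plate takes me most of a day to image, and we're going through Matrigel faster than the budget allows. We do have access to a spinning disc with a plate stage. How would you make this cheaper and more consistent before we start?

I'd drop the domes and move to 96-well imaging plates, with cells attached to a thin coat and dilute Matrigel in the medium. H9s form lumenal cysts in this kind of overlay, and they sit near one plane, which makes automated imaging much quicker.

Coat with 1% Matrigel and pilot 2,000, 4,000 and 6,000 cells per well. Once they've attached, change to 100 µL of cold E8 containing 2 or 4% Matrigel, keeping your two days of Y-27632. Feed gently each day, including Matrigel. That uses roughly 8 to 16 µL per well overall, so the lower concentration matters for your budget. Run domes alongside and compare single lumen frequency on days 3 and 4, since overlay cysts can flatten or merge. If they do, fall back on 10 µL of your current gel mixture in angiogenesis-style 96-well plates, which preserves the biology for a third of the Matrigel.

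Your threefold variation in yield probably comes from starting cell condition or counting. Harvest on the same day after passage at 60 to 70% confluence, standardise the Accutase time, strain, count twice and remix while dispensing. Reserve one Matrigel lot and freeze single-use aliquots. Fill the outer wells with PBS.

If you stay with embedded cells, try 1% (w/v) serum albumin alongside 10 µM Y-27632 for the first 24 hours. E8 has no albumin, and sparse single cells in gel can die despite the inhibitor, so adding it may give you enough cysts from less gel. It doesn't help in every lab, so check cyst yield and single lumen frequency with and without it. Remove it before dosing, since albumin binds many compounds.

On the spinning disc, take fixed fields at 20x with 3 to 5 µm steps, aiming for 100 cysts per condition. Add DAPI and phalloidin, segment in CellProfiler or Fiji, and check the classification against a few hundred hand-scored cysts. Use stacks, because projections can merge separate lumens. Record cyst number and size too, so toxicity isn't mistaken for a lumen defect. Fix with warm PFA and wash gently, as the gel loosens easily.

Before screening, confirm that vehicle and a disruptor, such as an aPKC inhibitor, separate cleanly in two independent runs. Then test compounds in triplicate across plates, with matched DMSO and controls on each. Adding them after 24 hours reduces effects on initial survival, although it can miss lumen initiation.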